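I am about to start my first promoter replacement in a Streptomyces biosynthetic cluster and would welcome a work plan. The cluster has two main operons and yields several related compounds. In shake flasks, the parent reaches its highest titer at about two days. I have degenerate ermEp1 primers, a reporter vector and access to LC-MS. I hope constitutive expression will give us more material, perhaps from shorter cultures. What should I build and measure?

Budget for longer cultures. The label "constitutive" often rests on assays of cultures at least a day old, which say little about the first hours. Your replacements could push first production from about 12 h to about 24 h, then keep it going well after the parent stops. Stopping at two days could make you discard your best clone.

Begin by checking that your host tolerates the compounds. Use primers that keep the −10 and −35 boxes fixed, and diversify both promoters in one library. Test on the order of a hundred clones at approximately 90 h. Be prepared for only about one in ten to be competitive.

Next comes the experiment that matters most. Grow your selections and the parent in triplicate, taking samples each 12 h for four days or more, plus several between hours 12 and 30. Weigh the dried biomass and quantify the compounds separately. Give onset as a range bounded by the final negative sample and the earliest positive one. If titer is rising on day four, carry on until it flattens. Write a separate harvest time into each strain's protocol.

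Use your reporter vector to follow all the native and selected synthetic promoters at those same hours, in your production strain and broth. Compute specific activity as (sample activity − promoterless activity) / dry biomass. Note when activity begins, how high it gets and how long it lasts, then check RNA from both operons.

Make the final choice from the LC-MS results. The highest total may come from boosting one operon strongly while leaving the other near native strength. Build the two single replacements too, because neither necessarily predicts the pair.

My timing estimate rests on thin evidence, and slow promoter activation is a probable explanation rather than a demonstrated one. Your closely spaced product and reporter samples will test both.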